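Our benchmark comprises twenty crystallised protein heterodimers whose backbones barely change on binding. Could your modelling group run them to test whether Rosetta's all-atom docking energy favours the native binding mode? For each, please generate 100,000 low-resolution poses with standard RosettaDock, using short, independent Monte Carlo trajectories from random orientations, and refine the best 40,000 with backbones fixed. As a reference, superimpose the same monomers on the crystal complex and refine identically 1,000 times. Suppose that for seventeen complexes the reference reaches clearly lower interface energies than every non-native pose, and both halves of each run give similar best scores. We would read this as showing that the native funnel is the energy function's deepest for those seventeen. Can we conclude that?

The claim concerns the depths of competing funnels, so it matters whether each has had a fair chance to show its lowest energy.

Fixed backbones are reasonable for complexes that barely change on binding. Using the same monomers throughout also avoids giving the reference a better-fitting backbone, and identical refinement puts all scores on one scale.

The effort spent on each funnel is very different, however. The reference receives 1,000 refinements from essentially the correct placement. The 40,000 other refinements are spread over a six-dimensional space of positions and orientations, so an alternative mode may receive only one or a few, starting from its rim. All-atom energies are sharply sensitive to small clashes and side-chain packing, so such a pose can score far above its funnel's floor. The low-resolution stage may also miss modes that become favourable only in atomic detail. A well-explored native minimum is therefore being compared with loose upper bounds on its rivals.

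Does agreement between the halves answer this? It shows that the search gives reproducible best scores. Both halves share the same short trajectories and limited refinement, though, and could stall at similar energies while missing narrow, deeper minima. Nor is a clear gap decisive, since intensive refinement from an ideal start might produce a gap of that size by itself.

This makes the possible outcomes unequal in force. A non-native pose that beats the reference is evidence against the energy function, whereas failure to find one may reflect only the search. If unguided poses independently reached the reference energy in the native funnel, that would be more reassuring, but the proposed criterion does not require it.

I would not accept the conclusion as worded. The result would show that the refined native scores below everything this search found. The remaining issue is how to find rivals that are absent from the pose set altogether. Equalising refinement would help only modes already lying within a few ångströms of a sampled pose. A narrow funnel elsewhere would stay invisible however long the known clusters were polished, so the extra effort belongs in the first stage.

Logic takes me only as far as that possibility. Limited experimental evidence, rather than deduction, suggests that it matters at this scale: around 100,000 random starts can leave deeper false funnels undetected, whereas replica exchange frequently brings them to light without much more computation.

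I recommend producing the competing poses by rigid-body replica exchange, with the coldest replica mostly bound, the hottest mostly unbound, and a loose restraint to stop the partners drifting apart. Apply the same fixed-backbone refinement to these poses and to the reference, then look for non-native energies below the native minimum. Confirm that separate simulations repeatedly unbind and return to the same regions. Where they do and the native remains clearly lowest, report a provisional pass. Where a rival is clearly lower, the energy function has failed on that complex, and otherwise the question remains open.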